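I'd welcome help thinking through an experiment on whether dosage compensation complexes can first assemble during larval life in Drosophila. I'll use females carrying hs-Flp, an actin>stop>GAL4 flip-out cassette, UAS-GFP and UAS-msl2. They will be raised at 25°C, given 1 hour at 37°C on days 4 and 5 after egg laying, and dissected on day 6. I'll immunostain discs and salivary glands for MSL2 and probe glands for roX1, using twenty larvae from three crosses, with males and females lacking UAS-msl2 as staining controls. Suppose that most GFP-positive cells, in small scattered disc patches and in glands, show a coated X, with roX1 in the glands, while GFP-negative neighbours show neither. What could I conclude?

I'll follow one female disc cell. Through embryogenesis and early larval life, Sex-lethal blocks its own msl2 translation, so it has no assembled complex. On day 4 or 5, heat induces Flp, the stop cassette is excised, and GAL4 drives GFP and MSL2 over the following hours. The heat also disturbs transcription, but the cell has roughly a day to recover after the last shock. Its GFP-negative neighbours get the same treatment and stay uncoated, so heat alone cannot explain the staining.

My main question is whether that cell could have switched much earlier, since hs-Flp can leak at 25°C. An embryonic excision would be inherited through many divisions, producing a large patch, whereas one or two days at roughly ten to twelve hours per division gives only a few to perhaps twenty cells. MSL2 might slow a female clone's growth, but to explain this result, early leakage would have to be widespread and nearly all its clones severely stunted. That is much less likely than recent induction by two strong heat shocks. Leakage from UAS-msl2 alone should also coat GFP-negative cells, and it doesn't.

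A gland cell stops dividing in the embryo, so patch size cannot date its switch. The timing therefore rests mainly on the discs, and unshocked siblings would cheaply measure the background in glands. I would also record developmental stage, since day 6 is late for larvae at 25°C, although heat shocks can delay pupariation.

I would conclude that dosage compensation complexes can first assemble and coat the X during larval life, in cells that had none as embryos. Supplying MSL2 is sufficient in these female cells, acts cell-autonomously, and is accompanied by roX1 accumulation in glands. There is thus no obligatory embryonic window for assembly, although showing that these complexes raise X-linked transcription would need an expression measurement.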